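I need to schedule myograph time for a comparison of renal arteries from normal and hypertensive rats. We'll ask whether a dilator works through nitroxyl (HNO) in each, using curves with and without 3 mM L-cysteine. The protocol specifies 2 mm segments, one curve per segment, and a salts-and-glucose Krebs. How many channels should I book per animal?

Two would do if the scavenger were equally effective in both groups. But capture of an unstable molecule competes with other reactions, so a change in surroundings can masquerade as a change of mediator.

In chelator-free Krebs, cysteine added minutes earlier can miss a known HNO donor in healthy rat mesenteric arteries while working in diabetic ones. Trace copper is probably responsible for the failure, which EDTA corrects. Renal arteries may differ, but I risk inventing a switch to HNO in hypertension, and more animals wouldn't expose it.

I'll book four channels per rat in both groups: dilator and the known donor Angeli's salt, each with and without five minutes of cysteine. All buffer gets 26 µM EDTA. A fall in either pEC50 or maximum will count as inhibition, which only supports HNO. I'll interpret overlapping curves solely where that group's Angeli's salt response is inhibited.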